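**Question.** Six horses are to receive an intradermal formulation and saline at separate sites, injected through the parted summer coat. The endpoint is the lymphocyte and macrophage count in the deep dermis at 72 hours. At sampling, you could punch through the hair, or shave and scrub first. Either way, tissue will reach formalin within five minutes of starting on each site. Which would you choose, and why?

**Model answer.** The second option puts the controls through a procedure capable of causing the response under study. Wherever that happens, the baseline may rise and obscure the treatment's contribution. In horses, shaving and antiseptic scrubbing can leave microscopic ulcers and dermal inflammation days later, even in skin that looks recovered, so saline sites prepared in advance can't be presumed normal.

However, an infiltrate needs time to form. Lymphocytes and macrophages accumulate over hours to days, whereas this tissue enters fixative within five minutes of the razor touching it. Preparation cannot build a deep dermal infiltrate in that interval.

I would therefore shave and scrub, which gives a clean biopsy field and easier sectioning. I would then fix as planned, count on coded slides, and compare formulation with saline within each horse.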